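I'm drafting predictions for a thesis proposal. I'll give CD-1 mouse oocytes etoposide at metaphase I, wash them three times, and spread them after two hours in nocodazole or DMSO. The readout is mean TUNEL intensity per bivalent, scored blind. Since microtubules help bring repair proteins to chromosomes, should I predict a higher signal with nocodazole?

Your readout requires a bulky molecule to enter a structure that your treatment may rearrange. When the surroundings close over a site, binding drops although the site is still there. Certain antibody fragments fail to bind closed, three-part HIV envelope assemblies yet bind lone subunits, probably because neighbouring subunits are in the way.

For you, the bulky molecule is the labelling enzyme and the surroundings are chromatin. Any obstruction would flatter repair in the nocodazole group, and you might discard a correct hypothesis.

In fact, expect that group to read as low as DMSO or lower, with substantial damage remaining. Damaged bivalents become disorganised during recovery without microtubules, and the drop is probably a failure of detection. Undamaged oocytes in nocodazole look normal, and TUNEL still rises immediately after etoposide, so neither control will warn you.

Record cruciform shape and SMC3 and SMC4 axes in the recovered groups, and distrust intensity comparisons wherever these differ. Reserve oocytes from every condition for comet assays, and write your prediction in terms of persistent tails.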